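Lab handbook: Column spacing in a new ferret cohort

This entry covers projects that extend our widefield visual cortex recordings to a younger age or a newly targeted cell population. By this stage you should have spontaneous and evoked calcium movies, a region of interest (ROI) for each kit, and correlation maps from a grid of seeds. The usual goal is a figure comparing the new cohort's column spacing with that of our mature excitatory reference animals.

Analyze spontaneous and evoked activity separately, since only one may appear modular. Steps 3 and 4 matter most.

1. Pass 0.05–3.2 mm, then check for repeating patches and correlations that rebound with distance. Narrower filters can invent patterns.
2. Fit Morlet wavelets (k = 7, 24 orientations, 0.005 mm steps) around the expected spacing. Average the best local wavelengths per kit, because kits are the replicates.
3. Refit each ROI filled with a constant. ROI edges alone can yield realistic, reproducible spacings, so you need this baseline. Mean-subtracting pipelines need a smooth, nonperiodic decay with matched noise instead.
4. Run a paired test of data against baseline within each cohort. Report both and their difference's confidence interval, so readers can judge the separation.
5. Put the new ROIs on clearly modular reference maps. Preserved spacing shows that these ROIs can reveal similar columns.
6. Compare cohorts only when both have repeating patches and depart from baseline. Otherwise, write "spacing could not be established" for the failing cohort, because failure does not prove that modules are absent.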